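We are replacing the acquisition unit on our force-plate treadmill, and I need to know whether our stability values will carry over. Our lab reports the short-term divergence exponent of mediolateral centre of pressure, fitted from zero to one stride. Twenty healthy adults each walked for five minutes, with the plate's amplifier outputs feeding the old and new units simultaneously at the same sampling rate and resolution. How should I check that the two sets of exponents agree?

Your usual one-stride fit is right for this job.

Fixed windows become misleading when the curves under comparison rise over different durations. On a treadmill, vertical force tends to bend near 0.5–0.75 stride, mediolateral centre of pressure near 1.5–2 strides, and anteroposterior centre of pressure later. Those are approximate readings from plots, and the waveform periods do not predict them. For comparisons across such signals, fitting from 10% to 90% of each curve's height is a useful option.

Here, both units recorded the same signal from the same footsteps. Each pair of curves has the same underlying rise, so one window covers the same part of both. That window also defines the very number you want to carry over.

1. Decide beforehand how large a disagreement you can accept, given the smallest effects your lab studies.
2. Apply each unit's calibration and calculate mediolateral centre of pressure with the same formula.
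3. Synchronise the records and extract the identical 150 strides, or whatever count your protocol specifies.
4. Process both as you normally do, for instance leaving them unfiltered and spline-resampling to 200 points per stride.
5. Obtain the delay and dimension by your established procedure, and apply the same values to both members of a pair.
6. Find nearest neighbours from other cycles, follow their mean natural log separation, and take the least-squares slope from zero to one stride.
7. For each walker, plot the new-minus-old difference against the mean of the two exponents. Calculate the mean difference and the limits of agreement, which are that mean ± 1.96 standard deviations of the differences, with confidence intervals.

If the limits fall within your tolerance and the differences show no trend, continue with the new unit. Otherwise, investigate channel gains, electrical noise, built-in filters and synchronisation.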